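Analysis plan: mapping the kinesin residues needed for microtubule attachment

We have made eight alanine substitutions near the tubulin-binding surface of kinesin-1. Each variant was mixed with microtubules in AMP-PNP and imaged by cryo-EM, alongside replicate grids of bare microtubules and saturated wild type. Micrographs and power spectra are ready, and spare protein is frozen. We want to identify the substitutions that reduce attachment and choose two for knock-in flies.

Attachment will be scored from motor density in real space. The 80 Å layer line depends on order as well as occupancy, so using it could commit us to flies whose motors attach normally but wobble.

1. We will exclude and count damaged microtubules, then align and sum segments regardless of apparent decoration.
2. We will average each sum along its axis and scale it to the tubulin wall, matching protofilament number and defocus.
3. We will integrate the outer density, M, broadly enough to capture smeared heads, and calculate coverage as C = (M − M_bare)/(M_saturated − M_bare).
4. The spread among saturated replicates will set the cutoff, and bootstrapping over micrographs will give the uncertainty.

Variants with substantial density and a weak line will be mapped as bound but disordered. Only those with low density will be candidates for flies.

Because C is unvalidated and can miss very mobile heads, candidates and discordant variants will undergo co-sedimentation in the imaging buffer with AMP-PNP, including tubes without microtubules. We will order flies only after confirming reduced binding.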